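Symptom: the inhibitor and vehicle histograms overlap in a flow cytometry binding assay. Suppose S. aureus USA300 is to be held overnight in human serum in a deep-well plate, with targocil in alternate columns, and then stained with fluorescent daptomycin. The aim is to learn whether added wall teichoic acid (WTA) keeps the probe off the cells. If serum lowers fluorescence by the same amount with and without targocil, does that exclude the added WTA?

Meaning: It does not, because the treated cells may still carry extra WTA. USA300 does not multiply during 16 hours in human serum at 37 °C, yet it roughly doubles its WTA. Targocil at 128 µg/ml leaves the D-alanylated polymer above the broth level. The reason is unknown, and inhibition may be partial. The cytometer reports probe binding, so it cannot tell you whether the rise was prevented.

Remedy: Repeat the incubation with tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml present throughout, ideally each in separate wells. Either completely prevents the rise in this system. Then verify the block in your plate.

1. Save cells from the exponential starter culture. Prepare enough wells of serum alone, serum with targocil and serum with tarocin A1 to supply both cytometry and extraction, plus tunicamycin wells if you are using it.

2. Plate for viable counts before and after incubation.

3. Extract WTA from equal cell numbers for each condition, including the starter.

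4. Separate the extracts on a 20% native polyacrylamide gel and stain with 1 mg/ml alcian blue. Measure D-alanine enzymatically in the same extracts.

5. Confirm that serum alone raises WTA. Without a rise, there is nothing to block.

6. Calculate the fraction of the rise remaining as (inhibitor − broth)/(serum − broth). Accept the block if this is near zero and viable counts have not fallen.

7. If WTA stays high with targocil but not with tarocin A1, your targocil dose is insufficient. If it stays high with both, neither is validated in your setup, and you need an inhibitor that passes.

Interpretation: A working block leaves the broth amount of WTA, which may still affect binding, so the comparison addresses only the increase. Set aside the targocil overlay unless its wells pass, and treat overlapping histograms as evidence against the added WTA only for cultures shown to have stayed at the starting level.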